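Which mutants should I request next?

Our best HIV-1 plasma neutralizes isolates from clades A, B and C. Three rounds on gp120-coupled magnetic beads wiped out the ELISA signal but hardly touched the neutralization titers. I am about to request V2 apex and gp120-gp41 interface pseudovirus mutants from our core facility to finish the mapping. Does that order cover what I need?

Add N332-supersite glycan knockouts, as you should after any adsorption result. Although the familiar N332 monoclonals bind monomers, as many as half of broad plasmas targeting that site may deplete poorly. Your ELISA only shows that binders to that preparation are gone.

Request single and double knockouts, since the antibodies can fall back on adjacent glycans. Compare each with its parent. Consistent ID50 drops in four or more backgrounds, ideally from different clades, outweigh your bead result.

Reports of poor depletion are mixed, so check how often the two assays disagree in your hands.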